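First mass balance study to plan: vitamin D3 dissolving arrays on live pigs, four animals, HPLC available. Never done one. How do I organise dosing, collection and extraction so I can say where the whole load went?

I'd build the balance around what stays on the patch, on the skin and in the skin, and treat the difference as an upper limit on absorption. Vitamin D3 distributes into fat and is metabolised, so HPLC alone can't locate the whole load. That would need radiolabel, with tissue and excreta collection.

Rehearse on excised pig skin first, aiming for 90 to 110% total recovery, then run the study like this:

- Assay six to ten arrays from the batch to establish the load.
- Settle wear time on a live pig. If the tips are mostly D3, they may take days to detach even when hours suffice in excised skin. In that case, try 24, 48 and 72 hours, inspecting and assaying the used arrays.
- Clip the day before. Give each pig marked sites at least 5 cm apart, in triplicate for each time point, plus untreated skin for blanks.
- Stagger applications so that removal falls, for example, seven days, three days and one day before euthanasia, with identical force and wear time. Add a final set under terminal anaesthesia, excised after a short fixed wear whether or not the tips have dissolved, as your recovery control.
- At removal, check for remaining tips under a microscope and keep each backing, dressing and liner separately. Swab the site twice with damp swabs, then with ethanol, and wipe the applicator.
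- Excise each site with a 1 cm margin and the underlying fat. Keep skin, fat and a surrounding ring separate, then weigh and freeze at minus 80 °C.

Dissolve patch remnants in a little water before adding methanol, and extract swabs in methanol. Mince and homogenise whole tissue samples in ethanol with 0.1% BHT, add water and extract three times with hexane. Dry under nitrogen and reconstitute in methanol. Fat usually needs saponification. Add vitamin D2 beforehand as internal standard, and use amber glass throughout.

Start with a C18 column, 95 to 100% methanol at 1 mL/min and detection at 265 nm, confirming that D2 and D3 separate. Check spiked recovery from every material, especially adhesives, which retain lipophilic drugs.

Report each fraction as a percentage of load, averaging within each pig so that n is four. Call the remainder "unrecovered", since it includes degradation and handling losses as well as absorbed drug. Bank baseline and serial plasma, since outsourced LC-MS/MS for D3 and 25-hydroxyvitamin D3 could provide evidence of absorption.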